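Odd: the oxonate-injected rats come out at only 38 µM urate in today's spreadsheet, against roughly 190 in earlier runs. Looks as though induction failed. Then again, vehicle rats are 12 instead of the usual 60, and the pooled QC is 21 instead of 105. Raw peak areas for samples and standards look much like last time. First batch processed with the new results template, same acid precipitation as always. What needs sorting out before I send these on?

Check the new template for a missing fivefold dilution factor, probably from the acid precipitation. Treated, vehicle and QC values are all one fifth of normal despite similar peak areas. Induction looks fine, since treated rats are still about 3.2 times vehicle.

Calculate the QC by hand from its peak area and today's curve, then compare the old and new formulas. If the dilution factor is there, check the entered standard concentrations and volumes.

Fix the formula, reprocess the batch and send it once the QC returns to about 105 µM. Running an old batch through the corrected template will confirm the fix.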